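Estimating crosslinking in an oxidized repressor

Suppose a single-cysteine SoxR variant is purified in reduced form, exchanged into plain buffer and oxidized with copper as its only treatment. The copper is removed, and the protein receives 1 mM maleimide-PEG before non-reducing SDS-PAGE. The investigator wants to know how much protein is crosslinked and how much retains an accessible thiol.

Most people would simply compare the dimer band with the PEG-shifted monomer, and here that is correct. The comparison misleads after polysulfide treatment, when a variant that runs as a dimer unlabeled can appear as a PEGylated monomer once labeled. This sample has met only copper, and without polysulfide the copper-oxidized dimer withstands maleimide-PEG. The labeled lane therefore retains the crosslinked protein. Measure the bands in that lane as usual, counting the dimer as crosslinked protein and the shifted monomer as protein that still had an accessible thiol.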